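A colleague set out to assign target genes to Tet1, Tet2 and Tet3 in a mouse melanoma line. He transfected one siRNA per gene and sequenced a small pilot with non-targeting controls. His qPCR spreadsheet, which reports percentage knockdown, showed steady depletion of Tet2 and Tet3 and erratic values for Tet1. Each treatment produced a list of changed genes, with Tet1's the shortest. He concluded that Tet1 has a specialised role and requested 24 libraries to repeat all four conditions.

Review: The request should wait until we know whether these cells express Tet1. Percentage knockdown hides the starting amount, and ratios between two readings near background are naturally erratic. A short gene list is also what an siRNA produces when it has only unintended transcripts to act on. Additional replicates would make those changes more significant without making them Tet1 targets.

Cancer lines can lack familiar chromatin enzymes. NSD1 mRNA in HepG2, for instance, is down at about 1% of TBP or below, so silencing it there probably reveals nothing about NSD1. Phenotypes have nevertheless been published, and the discrepancy remains unexplained. Papers on this melanoma line would likewise not answer the question.

I recommend the following steps.

1. Take the pilot controls and, if available, an independent dataset. For each Tet gene and Tbp, multiply its value by 1,000,000 and divide by the sum over protein-coding genes. Regard results below about 1 as doubtful, whatever their percentile rank.

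2. Most importantly, test this stock directly. Run RT-qPCR and western blots beside expressing cells, such as mouse embryonic stem cells for Tet1. Report raw Ct values, including those from controls without reverse transcriptase.

3. Keep Tet1 if a band of the proper size is lost after knockdown, since scarce RNA does not exclude protein. If it is undetectable, withdraw the claim of a specialised role.

4. In that event, provided Tet2 and Tet3 pass, assign six libraries each to control, Tet2, Tet3 and both together. Balance total siRNA with the non-targeting duplex.

5. Pursue Tet1 in a line that has it, or introduce it alongside a catalytically dead control.

6. Before sequencing, verify that each remaining target fell from a clear baseline, and measure 5-hydroxymethylcytosine relative to input DNA. Afterwards, test key genes by rescue or separate siRNAs.

Cells without Tet1 may lean more heavily on its relatives. That needs testing, and the resulting targets may differ in cells that have all three.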